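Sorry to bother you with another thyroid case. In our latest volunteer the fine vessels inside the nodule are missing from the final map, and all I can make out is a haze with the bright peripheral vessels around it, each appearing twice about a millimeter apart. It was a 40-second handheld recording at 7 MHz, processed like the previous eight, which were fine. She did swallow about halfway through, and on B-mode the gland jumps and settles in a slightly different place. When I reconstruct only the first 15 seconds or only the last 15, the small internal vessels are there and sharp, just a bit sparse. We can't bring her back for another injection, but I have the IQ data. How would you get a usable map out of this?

I'd split the recording at the swallow, reconstruct each part separately, then register and merge them. The gland settled about a millimeter away, which doubled the large vessels and smeared the small ones into haze. Your sharp 15-second maps show that the information is still there.

- Find the swallow by correlating each tissue frame with an early reference. Discard everything from the drop until the correlation reaches a new plateau, probably 2 to 3 seconds.
- Clutter filter and track each side separately, using all the stable frames. No filter block or track should span the gap, since tissue motion creates false detections.
- Average the B-mode envelope for each part and estimate a rigid, subpixel transform between them. Mask to the nodule and nearby gland, because the carotid, trachea and strap muscles move differently.
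- Apply that transform to the second part's track coordinates, then refine it on the bright peripheral vessels. Move to affine or smooth nonrigid registration only if one side aligns and the other doesn't.
- Accumulate all the tracks on one grid. Moving coordinates avoids the blur you get from resampling finished maps.

The main risk is that the gland also moved out of plane, which 2D registration cannot fix. Before merging, overlay the two maps in different colors and inspect vessels you didn't use for alignment. If shared branches coincide to within about a vessel width, merge them, and you should get nearly your usual density. The finest vessels won't all appear in both, simply because sampling is sparse.

If the nodule outline or larger branches differ, treat them as two neighboring slices. Use the part with more good tracks as your main map, on a slightly coarser grid if needed. Vessel density depends on how many bubbles you collected, so compare it with the other eight using the same duration and a similar phase of enhancement.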